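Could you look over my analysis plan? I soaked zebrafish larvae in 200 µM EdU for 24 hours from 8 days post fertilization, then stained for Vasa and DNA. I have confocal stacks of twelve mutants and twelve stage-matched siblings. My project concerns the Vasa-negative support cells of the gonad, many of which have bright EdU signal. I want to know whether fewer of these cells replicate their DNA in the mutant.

Go ahead with EdU. Immersion at this age can leave multiplying germ cells unlabeled, which would call for phospho-histone H3 staining. Labs differ on that, so check it in wild types if you ever score germ cells. Your targets, however, are somatic cells, and they clearly incorporate the label.

With genotypes hidden, count each nucleus once and calculate 100 × EdU-positive somatic cells / all somatic cells in each gonad. Keep the threshold and gonad boundary rules constant, then compare genotypes using larvae as your replicates.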